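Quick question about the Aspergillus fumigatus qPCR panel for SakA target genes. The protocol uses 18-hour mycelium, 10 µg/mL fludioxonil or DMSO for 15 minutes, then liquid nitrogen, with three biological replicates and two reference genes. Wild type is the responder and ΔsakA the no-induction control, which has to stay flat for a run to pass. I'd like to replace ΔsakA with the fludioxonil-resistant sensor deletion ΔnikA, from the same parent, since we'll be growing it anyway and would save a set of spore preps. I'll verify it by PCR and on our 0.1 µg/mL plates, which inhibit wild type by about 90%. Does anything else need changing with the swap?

Deleting sakA removes the kinase on which the panel's induction depends, whatever signal arrives from upstream. Deleting nikA removes one sensor and leaves SakA and its other inputs intact. The replacement will therefore stay flat only if fludioxonil, at the dose used, reaches these genes entirely through NikA.

NikA is the main route for the drug's action, so that is plausible at a low dose. But the plates contain 0.1 µg/mL and the qPCR treatment is 10 µg/mL, a hundred times a concentration that already inhibits wild type by about 90 percent. At that level a hydrophobic compound could cause membrane or other stress that activates SakA without NikA. I cannot say that it will, but even modest induction would fail runs in which the panel was working properly.

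The planned verification does not settle this. PCR confirms the deletion, and the plates confirm growth at the low dose, whereas the pass criterion concerns transcription after 15 minutes at the high one. A strain can be resistant and still mount a transient stress response. The shared parent removes worries about background, and the DMSO controls account for solvent, handling and any shifted baseline, but neither excludes a second route for the drug.

Lowering the dose is the obvious remedy, though I would not do it blind, because inhibiting colony growth over days does not guarantee strong induction in 18-hour mycelium within minutes. One small comparison answers both questions and uses strains that are being grown anyway.

Before retiring ΔsakA, I would run wild type and ΔnikA once through the usual protocol with DMSO and 0.1, 1 and 10 µg/mL fludioxonil. If ΔnikA stays flat at 10, I would swap with nothing else changed. If it responds there, I would swap at a lower dose that leaves it flat while clearly inducing wild type. If no dose does both, I would keep ΔsakA.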